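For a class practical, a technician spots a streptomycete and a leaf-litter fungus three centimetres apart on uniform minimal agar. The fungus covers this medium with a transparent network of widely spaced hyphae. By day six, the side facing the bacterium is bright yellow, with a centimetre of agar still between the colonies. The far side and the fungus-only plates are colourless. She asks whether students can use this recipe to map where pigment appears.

A limited supply of diffusing inducer is shared among the cells it reaches. Roughly, then, dose per cell equals supply divided by cell number. This plausible but unproven model suggests why dense colonies barely colour, and why one would thin them by confining nutrients to small plugs.

Here the hyphae are already widely spaced and colour strongly, so there is no crowding to correct. She should keep her uniform minimal agar. Students can photograph the plates before the colonies meet, outline the yellow area, and compare it with the fungus-only controls.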